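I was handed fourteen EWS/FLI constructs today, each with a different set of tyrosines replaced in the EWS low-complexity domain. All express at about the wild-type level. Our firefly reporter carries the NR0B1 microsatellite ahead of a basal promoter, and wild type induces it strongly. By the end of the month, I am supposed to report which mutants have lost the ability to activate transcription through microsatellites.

That reporter alone cannot justify calling anything inactive. A mutant can look nearly dead on the isolated repeat, match wild type when the repeat sits in its native promoter, and be partly active on endogenous genes. How often this happens is unknown. I will clone about 1.6 kb of the NR0B1 promoter, including the repeat and start site, into a promoterless vector and test all fourteen on both reporters from the outset. Mutants working on only one are context-dependent. Only double failures count as inactive in these assays, and I will check representatives of each class by depletion and rescue.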